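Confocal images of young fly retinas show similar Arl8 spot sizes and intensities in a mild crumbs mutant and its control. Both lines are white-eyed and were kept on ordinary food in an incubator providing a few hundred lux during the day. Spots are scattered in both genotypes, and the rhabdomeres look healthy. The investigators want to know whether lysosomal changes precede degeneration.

**1. How does an Arl8 pattern arise?** It reflects the light a fly has experienced as well as its genotype. Light drives rhodopsin turnover, which probably loads the degradative pathway and exposes the mutant's defect. Even the normal control pattern, with rows near the rhabdomere bases, appears reliably only after bright days.

**2. Do these images rule out an early change?** They do not, because controls lacking both rows and clusters suggest underexposure. Failure in dim light is an inference, which the investigators can check by repeating with brighter days. They should supply carotenoids and run five cycles of 12 hours at 2,100–2,500 lux, measured at the vials, and 12 dark hours. They should then expect control rows and larger, brighter mutant compartments. This mutant's retina tolerates ten such cycles. The nights matter because constant light makes controls cluster as well.

**3. Can that exposure be copied for other genes?** Each mutant needs its own pilot of intensity and duration, with phalloidin to check rhabdomeres. Some deteriorate within ten days at 1,200–2,000 lux even with dark nights. Others show different endolysosomal abnormalities under room lighting.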